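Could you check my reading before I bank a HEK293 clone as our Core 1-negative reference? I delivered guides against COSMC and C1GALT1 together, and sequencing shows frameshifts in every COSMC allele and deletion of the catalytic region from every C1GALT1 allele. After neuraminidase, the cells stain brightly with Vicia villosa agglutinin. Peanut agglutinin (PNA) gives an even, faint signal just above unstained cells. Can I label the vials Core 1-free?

Yes, go ahead. Faint PNA staining deserves suspicion when COSMC alone is knocked out, because its homolog COSMC2 appears to act as an inefficient backup chaperone, keeping a little of the Core 1 synthase working. That route needs the synthase, C1GALT1, and you have deleted its catalytic region from every allele. A backup chaperone has no enzyme to rescue in your clone.

Treat the faint signal as background unrelated to Core 1. Record the genotype and staining settings, bank the cells, and use them as your negative reference.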